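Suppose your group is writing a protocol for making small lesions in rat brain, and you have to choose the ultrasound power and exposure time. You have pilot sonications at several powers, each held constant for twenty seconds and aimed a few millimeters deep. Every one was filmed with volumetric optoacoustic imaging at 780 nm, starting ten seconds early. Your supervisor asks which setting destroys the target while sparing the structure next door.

An optoacoustic signal is proportional to three things multiplied together: the Grüneisen parameter, absorption, and the light that actually arrives. Warming raises the first. Coagulation makes brain scatter more, which probably cuts the third. So the focus can climb, crest and drop while you are still heating it, and its neighbors can overtake it. If you wait for a steeper rise, you may mistake a successful exposure for a weak one and prescribe too much power.

Read each pilot by the shape of its traces. First, take every voxel's baseline median, B, and turn its signal, S, into (S − B)/B. Throw away voxels that sink from the very start, as likely artifacts, but keep those that go up and then down.

Next, average within nested shells, like onion layers, initially 0.25–0.5 mm thick. Their radius from the focus is √(x² + y² + (z/h)²), where z runs along the beam and h is the focal zone's length divided by its width. The moment the innermost layer turns down is your probable onset.

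Now comes the decisive step. Fit each layer with A(1 − exp(−t/τ)), stopping at switch-off so that cooling cannot imitate damage. Call it lesioned if it rose above noise, its climb was interrupted, and R² is under 0.95. Where motion interferes, look instead for a derivative below −5% per second, a rule with thin support. Put the inner and outer radii of the farthest lesioned layer into V = (4/3)πhr³ to get a range.

Shortlist settings whose boundaries cover the target with room beside the neighbor, since these estimates can run small and vessels can distort the shape. Treat onset as a tentative minimum duration, because it lacks independent verification. Finally, not every lab sees this behavior. Make sure untreated regions stay flat, and calibrate both cutoffs on stained sections before you commit to a dose.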